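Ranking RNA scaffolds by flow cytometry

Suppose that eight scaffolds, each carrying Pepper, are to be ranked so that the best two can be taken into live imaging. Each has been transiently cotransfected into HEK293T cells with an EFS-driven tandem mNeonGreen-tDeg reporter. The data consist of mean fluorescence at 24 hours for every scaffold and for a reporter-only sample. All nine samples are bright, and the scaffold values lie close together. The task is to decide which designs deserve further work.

Move the reporter to a weaker promoter before ranking anything. EFS can drive synthesis beyond what degradation appears able to clear, and the resulting background compresses differences between scaffolds. Try UbC first and miniCMV beside it, each with and without equal amounts of a reference Pepper construct. Compute the ratio of mean fluorescence, with over without, and adopt the promoter that maximizes it while leaving controls nearly dark and positives readily measurable. This local check matters because the best promoter is established only for narrow conditions. Then measure all eight scaffolds again.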